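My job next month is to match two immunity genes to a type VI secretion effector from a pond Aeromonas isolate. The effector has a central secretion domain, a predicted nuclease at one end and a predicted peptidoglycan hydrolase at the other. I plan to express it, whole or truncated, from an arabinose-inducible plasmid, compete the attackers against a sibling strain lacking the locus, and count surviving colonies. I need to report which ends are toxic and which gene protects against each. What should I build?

I'll begin with siblings, since they often settle the matter. The prey will lack the effector and both immunity genes, and carry empty vector, either gene or both. The attackers will lack the chromosomal effector and express the full protein or one toxic end with the secretion domain intact. I also need empty-vector and secretion-deficient attackers. I'll mix four attackers per prey cell and incubate for four hours at 30 °C on LB agar with 0.05% arabinose. When just one gene protects against a truncation, I have a pair.

The result I must be careful with is survival. A secreted, functional Aeromonas domain can leave siblings unharmed even when they lack its immunity gene. Nobody knows why. If I wrote "inactive" at that point, I could lose a real toxin and its partner together. So any end that spares siblings gets this follow-up.

1. I'll confirm that the truncation is secreted, then express its toxic domain in E. coli, with the secretion domain alone as a control. The hydrolase needs a periplasmic signal to reach the wall. Toxicity would establish activity, though not killing at a delivered dose. Without toxicity, I'll check expression and record the activity as unresolved.

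2. If it is toxic, I'll find the attacker's other antibacterial effectors, whose killing would hide mine. I'll compare wild-type and secretion-deficient secretomes, because a genome search can overlook one.

3. I'll delete those effectors, leaving immunity and structural genes alone. This attacker must stop killing E. coli and resume when given my full effector.

4. I'll redo the immunity panel with E. coli prey, the stripped attacker and 0.1% arabinose, all together. Prey sensitive to both ends should need both genes against the whole protein. Siblings will get the same attacker and induction before I attribute any difference to species.

I'll build the sibling panel first, and stop there only if it yields both pairs.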